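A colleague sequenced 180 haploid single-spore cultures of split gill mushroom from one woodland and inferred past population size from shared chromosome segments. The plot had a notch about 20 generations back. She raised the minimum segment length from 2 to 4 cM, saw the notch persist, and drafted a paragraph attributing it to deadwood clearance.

Her check cannot exclude sibling spores. Segments inherited from ancestors under 1.5 generations back can deepen this IBDNe notch despite accurate calling, and a 4 cM cutoff keeps them while degrading older estimates. Deleting them helps greatly in simulations, but real segments lack known ages. She should restore 2 cM, divide pairwise shared length by map length, and rerun after pruning at several thresholds down to about 0.25. Findings vary among labs, so she should test this unvalidated pruning on simulated mushroom populations. Blaming clearance requires independent evidence.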